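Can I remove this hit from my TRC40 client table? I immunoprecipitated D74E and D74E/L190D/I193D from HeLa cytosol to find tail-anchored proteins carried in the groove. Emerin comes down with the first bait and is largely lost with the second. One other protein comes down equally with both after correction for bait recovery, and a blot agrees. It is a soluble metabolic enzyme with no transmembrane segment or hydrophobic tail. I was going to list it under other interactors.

Whether a real client survives the L190D/I193D substitutions depends on the residues in its membrane anchor. Ordinary anchors are lost, while those of certain golgins, which have a central histidine, stay bound, possibly because the aspartates accommodate them. For a hit with that kind of anchor, equal recovery would be ambiguous, and you would test L190K/I193K in the trap before ruling out the groove.

Your enzyme has no anchor at all, so that exception cannot apply. Remove it from the tail-anchored client table as planned. There is no reason to make a lysine mutant for this decision.

You have already done the useful checks. You divided prey signal by bait signal, compared the mutant with D74E and confirmed the result by blot. The loss of emerin also shows that the mutations disrupt ordinary client binding in your preparation.

To choose its final label, look at an empty-vector pull-down. Similar recovery there means bead background. Clear enrichment with TRC40 justifies listing it as another interactor, although co-purification does not establish direct contact.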